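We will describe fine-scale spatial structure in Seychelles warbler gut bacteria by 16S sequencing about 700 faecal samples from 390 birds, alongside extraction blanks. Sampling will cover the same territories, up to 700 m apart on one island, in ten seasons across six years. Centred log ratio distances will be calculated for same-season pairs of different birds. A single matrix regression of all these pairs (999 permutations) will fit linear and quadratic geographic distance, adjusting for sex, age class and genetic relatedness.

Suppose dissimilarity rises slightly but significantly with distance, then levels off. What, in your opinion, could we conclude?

You could conclude that these warblers' gut bacterial communities show weak, fine-scale spatial structure. Within a season, birds living close together have slightly more similar communities than birds farther apart, after allowing for sex, age class and relatedness, and beyond some distance further separation makes little difference.

Because microbiomes change between years, it is worth asking whether pooling ten seasons could have produced the curve. That would require geographic distance to be tied to sampling time, for example if distant pairs spanned different years, or came mostly from seasons when all birds were unusually dissimilar. The first cannot happen here, because every pair comes from a single season, so an island-wide shift in composition is shared by both birds. The second has little room to operate, because the same territories are sampled throughout and each season contributes much the same spread of distances. A season with high dissimilarity therefore raises near and far pairs alike, adding scatter without creating a slope. The pooled curve can reasonably be read as the average within-season relationship.

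Report the size of the rise relative to the overall variation in dissimilarity, since this many samples can reveal an effect that explains very little. Give the distance at which it flattens as approximate, because a quadratic locates that only roughly. The pattern is consistent with neighbours sharing food, habitat or microbes through contact, and it supports the descriptive claim you intend to make.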